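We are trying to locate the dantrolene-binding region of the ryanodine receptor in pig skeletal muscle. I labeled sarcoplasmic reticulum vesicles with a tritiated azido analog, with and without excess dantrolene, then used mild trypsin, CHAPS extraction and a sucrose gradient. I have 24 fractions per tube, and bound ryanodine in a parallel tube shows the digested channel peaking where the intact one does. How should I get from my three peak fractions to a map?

Sequencing just the peak is the standard move, but it misses anything the nicked channel shed in detergent. Losing a tenth of its mass would slow it only about 7%, and ryanodine marks only the part it binds.

Put all 24 fractions and the pellet on gels, and detect tritium and protein. Sequence every dantrolene-competable band, especially near the top, where receptor pieces can hide among labeled contaminants. Shedding rests on slim evidence, so cross-check by loading a labeled digest of purified receptor directly and seeking bands absent from your peak. Build the map from receptor fragments found anywhere in the tube.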